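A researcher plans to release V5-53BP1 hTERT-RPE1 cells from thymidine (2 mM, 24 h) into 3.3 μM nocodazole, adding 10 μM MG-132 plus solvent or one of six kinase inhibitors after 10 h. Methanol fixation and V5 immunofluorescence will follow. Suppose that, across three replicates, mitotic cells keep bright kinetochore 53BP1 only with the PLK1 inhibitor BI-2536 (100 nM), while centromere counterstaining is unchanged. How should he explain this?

The natural explanation is that PLK1 activity is needed to release 53BP1 from kinetochores. 53BP1 associates with them early in mitosis and is lost as arrest continues, so inhibiting the kinase that promotes release leaves a bright signal. Nocodazole keeps kinetochores unattached in every condition, and MG-132 blocks mitotic exit and proteasomal degradation. Unchanged centromere staining argues against a general difference in fixation or antibody access.

Could BI-2536 be acting through another protein? That target would have to be substantially inhibited at 100 nM and control kinetochores during mitosis. The closest candidates, PLK2 and PLK3, are sensitive to the drug, but act mainly in interphase and stress responses, whereas PLK1 is abundant, active and concentrated at unattached kinetochores. BI-2536 also binds BRD4, but cellular effects through that route generally need higher concentrations, and transcription is largely shut down in mitosis. The dose is a standard one for inhibiting PLK1 in cells, and the other five inhibitors' lack of effect argues against a generic response to kinase inhibition. An off-target explanation is therefore unlikely.

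He should conclude that PLK1 activity promotes the loss of 53BP1 from kinetochores during mitotic arrest, and that BI-2536 retains it there by blocking this step. PLK1 could do so by phosphorylating either 53BP1 itself or a protein that holds it at the kinetochore.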